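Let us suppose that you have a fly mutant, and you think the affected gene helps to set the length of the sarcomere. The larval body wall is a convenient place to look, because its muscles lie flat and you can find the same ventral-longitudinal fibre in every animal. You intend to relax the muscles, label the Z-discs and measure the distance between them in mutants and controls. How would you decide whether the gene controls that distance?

The standard answer is to take third instars of both genotypes and compare the means. The weakness is that third instars come in many sizes, and sarcomere length in these muscles goes with the size of the larva. First instars have shorter sarcomeres than older animals, and in all likelihood the trend carries on within the third instar. Your mutant might have short sarcomeres just because it is small.

Now, laboratories don't all agree about this relationship, so you are going to measure it yourselves. Take roughly twenty control third instars, small through large. Dissect every one the same way, because pulling on a fillet lengthens fibres and sarcomeres together. Choose one muscle, put fibre length on the x axis and sarcomere length on the y axis, and fit a line.

Here is the step to write down. Multiply that slope by the difference in average fibre length between mutant and control. You now have an estimate of how much difference size could produce by itself.

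Suppose it is a fair fraction of your effect. One serviceable response is to compare only fibres in a shared window, say 400 to 500 micrometres. Then confirm that the groups have similar lengths inside it, and that the remaining gap times the slope is small. If the mutation itself changes fibre length, try a regression with fibre length as a covariate first. We don't really know how well that corrects things, and it can erase a real effect when the sarcomeres are the reason the fibre changed, so show the unadjusted answer too.

Whichever route you take, match age, which might be the real driver. Keep Tubby larvae out of your controls, since they have shorter sarcomeres. And watch your mutant crawl, because reduced contraction lengthens sarcomeres.

So, if you are confident that the size estimate is trivial, keep the simple comparison. If you aren't, account for fibre length before you credit the gene.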